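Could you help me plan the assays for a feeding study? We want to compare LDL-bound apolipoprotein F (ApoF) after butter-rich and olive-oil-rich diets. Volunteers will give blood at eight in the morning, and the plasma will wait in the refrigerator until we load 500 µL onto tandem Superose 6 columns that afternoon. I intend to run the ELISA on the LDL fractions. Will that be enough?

Yes, it will. LDL fractions understate bound ApoF when human plasma has spent more than two months at −80°C, and it is then that you would add the new 96 kDa peak to get an estimate. Your plasma reaches the column on the day of the draw without being frozen, so that storage shift cannot have occurred.

Identify the LDL peak by cholesterol, multiply each fraction's ApoF concentration by its volume, and add the amounts across the peak. Divide by 0.5 mL and compare the diets on that value.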